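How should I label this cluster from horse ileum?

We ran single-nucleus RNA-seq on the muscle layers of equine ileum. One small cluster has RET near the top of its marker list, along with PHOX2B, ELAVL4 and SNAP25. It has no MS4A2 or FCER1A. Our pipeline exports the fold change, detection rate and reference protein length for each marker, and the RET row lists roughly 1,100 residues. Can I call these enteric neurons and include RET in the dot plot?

Best answer: Yes to both. RET deserves a second look in horses because one EquCab3.0 annotation appears to give that symbol to mast cell tryptase. The warning sign is RET ranking high in an MS4A2-positive, FCER1A-positive cluster that seems to lack tryptase, and you would then check the encoded protein. Your table already answers that question. Tryptase has about 275 residues, whereas your entry has the length of the real receptor kinase. Enteric neurons also normally express RET. Label the cluster as you proposed and plot the gene under its own name.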